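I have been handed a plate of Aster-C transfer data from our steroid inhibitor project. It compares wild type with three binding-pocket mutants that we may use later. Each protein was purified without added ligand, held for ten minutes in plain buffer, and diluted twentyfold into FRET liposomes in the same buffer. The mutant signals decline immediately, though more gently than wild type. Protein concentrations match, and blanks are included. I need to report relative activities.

My first question is whether that ten-minute hold could distort the early rates. It could if the protein had been sitting in excess steroid. In that case, transfer can stall and then take off, probably as the steroid moves into the liposomes, and I would want the compound mixed with the membranes before adding protein.

These tubes contained only protein and buffer, however. There is no inhibitor to redistribute, and the immediate declines give me no reason to suspect a delay. I will use initial slopes.

I will divide each trace by its reading before protein addition, fit the early straight portion, and subtract the protein-free blank's slope to get v. Relative activity is then v(mutant)/v(wild type). The fitting window must end before the fastest trace bends, or I will underestimate wild type and flatter the mutants.

I will report those ratios with their replicate spread. They describe transfer activity, so I will not claim that they measure sterol affinity. The plate does not need rerunning.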